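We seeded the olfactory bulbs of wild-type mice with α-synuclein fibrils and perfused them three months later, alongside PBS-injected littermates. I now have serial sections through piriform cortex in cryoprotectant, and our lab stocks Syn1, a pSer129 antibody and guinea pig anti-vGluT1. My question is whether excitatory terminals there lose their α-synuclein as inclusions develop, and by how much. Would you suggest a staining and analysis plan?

The standard approach is to stain with Syn1 and count negative terminals, but that cannot distinguish protein that has left from protein the antibody cannot reach. Its epitope, residues 91–99, borders the fibril core and may be covered during aggregation, even in terminals without pSer129 signal. You could conclude that most terminals are empty when most are merely dimmer.

Your most important purchase is therefore an antibody to the far C-terminus, such as Syn9027 (residues 130–140). Validate it and Syn1 on knockout brain if any is available.

Divide each animal's sections into three adjacent series. Stain the first for vGluT1 and Syn1, and the second for vGluT1 and Syn9027, so that your secondaries cannot confuse primaries raised in one species. Use the third to confirm pathology with pSer129, which might otherwise compete for the C-terminal region.

Outline terminals using only vGluT1, and record their density to detect loss of the terminals themselves. Measure α-synuclein within each outline and subtract background. Derive a positivity threshold for each antibody from its own negative control, then lock it across groups.

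Reduce the measurements to one mean per mouse. Separately for the two antibodies, calculate the fraction of positive terminals and the percent intensity loss, which is 100 × (1 − seeded mean / PBS mean).

Before interpreting anything, check that the positive fractions are similar in PBS mice, as a mismatch points to unequal sensitivity. Rerun the counts over a range of thresholds to see how fragile they are.

You can argue for depletion if both antibodies show a decline. Put the two intensity estimates first, since they are likely to agree better than the counts. Describe any additional Syn1 loss as possible masking. That explanation rests on limited evidence, and affinity, thresholds and C-terminal truncation can all affect the comparison. Neither stain tells you whether the remaining protein is soluble, which would require fractionation.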